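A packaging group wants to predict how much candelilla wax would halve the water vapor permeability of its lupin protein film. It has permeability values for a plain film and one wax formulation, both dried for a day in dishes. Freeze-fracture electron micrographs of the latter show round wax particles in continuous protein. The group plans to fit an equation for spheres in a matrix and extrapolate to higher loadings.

The equation depends on where the wax lies, so begin with what the images can establish.

During drying, wax may stay inside or collect at either face:

total wax = interior wax + top wax + bottom wax.

A coated fracture produces contrast mainly through relief. Globules leave bumps and pits, showing that the first term exceeds zero. Surface layers may break level with the protein, leaving the other two terms unknown.

Those terms can dominate transport. Dilute, impermeable spheres at volume fraction φ give approximately P/P₀ = (1 − φ)/(1 + φ/2), where P₀ is the plain film's permeability. Continuous layers instead add resistances:

L/P = L(top)/P(top) + L(core)/P(core) + L(bottom)/P(bottom),

where L denotes thickness. Thus 10% wax as spheres lowers permeability by only about a seventh, whereas a thin, intact wax skin could supply most of the resistance.

Choosing between these models requires a signal that follows composition, which leads to the procedure.

First, label the wax with Sudan III before emulsifying and cast under unchanged conditions. Second, stand some emulsion at the drying temperature for at least a day, since colored cream warns that wax moves on that timescale.

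Third, and decisively, examine cross-sections by differential interference contrast at about 200×, with plain film as an edge control. Seek dyed bands at both faces. Upward creaming does not make the bottom term zero.

Fourth, since skins may be porous or incomplete, survey several SEM fields on each face at 1000–2500×. Fifth, compare contact angle, gloss and permeability with plain film, as support only, because chemistry and roughness also matter.

Stain throughout, with agreeing surfaces, justifies trying the sphere model. Bands plus globules mean partial stratification, so measure permeability at several loadings instead of extrapolating. Evidence for concealed layers is qualitative and restricted, and cannot predict which outcome lupin will give.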